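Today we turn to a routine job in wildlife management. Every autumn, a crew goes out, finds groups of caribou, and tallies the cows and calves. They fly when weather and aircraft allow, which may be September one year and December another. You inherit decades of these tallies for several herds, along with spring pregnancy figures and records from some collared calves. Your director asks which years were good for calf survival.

You might think that a late flight can only lower the ratio, since more calves have died. But you count only the animals you find. If mothers join the conspicuous groups after other cows do, the ratio can rise all autumn, however consistent your crew is. That explanation is untested, and the pattern may not hold everywhere, so let your records tell you the slope.

First, regress the ratio on day of year and year, with a random intercept for herd. Do this separately for times of growth and decline. Plot date against year too, because if the flights crept steadily later, you cannot separate the two.

Second, call the daily slope b, and pick a reference day inside your sampled range. From each ratio, subtract b times the quantity survey day minus reference day.

Third, and this matters most, redo that with both confidence limits of b, even when b is nonsignificant, and add sampling error. If you had no history, you would try scenarios, from a slight fall up to a monthly gain of about fifteen calves per hundred cows, with the larger gains applying to growing herds. Whenever date and noise could explain a difference, tell your director that no change in survival has been established.

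Fourth, to get survival, divide adjusted calves per cow by the proportion of cows pregnant or with calves in spring. You are assuming that hardly any cows died, and overlooking barren cows in spring will push your answer down.

Finally, compare with collared calves, followed to the same date. Catching only early calves flatters survival, so fit a Cox model with collaring date, predict survival for each birth date, and weight by the herd's distribution of births. Expect partial agreement, with collars tending to read higher.

Keep this adjustment for autumn surveys. You can skip it when dates match or nearly every animal is seen.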